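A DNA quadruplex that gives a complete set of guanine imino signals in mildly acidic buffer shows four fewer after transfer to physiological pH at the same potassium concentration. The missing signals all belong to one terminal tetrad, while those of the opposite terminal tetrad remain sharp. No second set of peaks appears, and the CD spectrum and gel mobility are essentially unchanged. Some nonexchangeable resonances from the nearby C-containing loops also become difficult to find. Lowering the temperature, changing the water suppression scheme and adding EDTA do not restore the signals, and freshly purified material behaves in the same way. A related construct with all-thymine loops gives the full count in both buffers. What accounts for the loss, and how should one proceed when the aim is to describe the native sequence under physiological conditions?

Most likely, loop cytosines pair and stack on that tetrad. Pairing raises their pKa, so they can exchange between C·C+ and neutral C·C near physiological pH. This microsecond to millisecond exchange broadens the tetrad's iminos into the baseline while the core stays folded, and cooling may not freeze it out. Solvent exchange alone would not explain the missing nonexchangeable resonances.

- Assign the acidic form below pH 6, confirming each tetrad by H1 to H8 NOEs. Then titrate upwards in 0.3 pH unit steps, following the iminos, H8 signals and any C·C+ imino near 15 ppm. Do not reanneal, which can change the conformer mixture.
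- Continue to about pH 9.5. Returning iminos would support protonation exchange, though solvent exchange may hide them.
- Try higher temperature or lower field, which may sharpen loop signals by moving towards fast exchange, without necessarily restoring the iminos.
- Replace cytosines individually with thymine to find those responsible.
- Test whether the tetrad persists using H8 NOEs and DMS protection at physiological pH.

If the tetrad and the remaining fingerprint persist, describe the native sequence as having the full tetrad count with a dynamic cap, using the acidic and mutant structures only as supporting models for the loops.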